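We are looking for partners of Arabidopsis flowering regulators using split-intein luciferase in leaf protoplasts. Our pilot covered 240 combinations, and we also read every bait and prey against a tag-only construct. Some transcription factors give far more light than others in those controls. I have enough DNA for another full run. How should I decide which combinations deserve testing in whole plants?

Use that run to measure how background depends on expression. Add about 80 pairings unlikely to bind, bringing in proteins unrelated to flowering. They should span your candidates' range of B × P, the product of the bait and prey tag-only signals. Read them alongside the candidates, known interactors and all tag-only controls in one protoplast batch.

Simply dividing pair signal S by B × P assumes proportional background. If background climbs more slowly, your scarcest transcription factors get undeservedly high ranks.

Instead, fit **log S = α + β·log(B × P)** to the unlikely pairings alone. Rank candidates by **log S − α − β·log(B × P)**, their height above that line, and shortlist those exceeding the negatives' 95th percentile.

Evidence for this correction is narrow, so verify it in protoplasts. Negatives withheld from the fit should score around zero at every expression level, while known interactors should tend to score higher. Flag candidates beyond the fitted range, and remember that a low scorer may still bind with its tags moved.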